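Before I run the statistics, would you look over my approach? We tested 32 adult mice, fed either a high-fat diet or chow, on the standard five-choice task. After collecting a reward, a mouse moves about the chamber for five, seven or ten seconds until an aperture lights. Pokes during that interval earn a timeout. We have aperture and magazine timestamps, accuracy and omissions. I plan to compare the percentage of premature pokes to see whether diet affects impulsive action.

Go ahead with premature pokes as your measure of impulsive action. Such counts can fall short when an animal must hold a position until the cue, because it can withdraw and return without ever reaching a response port. Your mice move freely during the interval, so there is no hold to break and no such event to recover from the timestamps.

For each mouse and interval, calculate 100 × premature trials / (premature + correct + incorrect + omitted trials), and state that denominator in your methods. Plot the percentages at five, seven and ten seconds, since longer waits usually draw more early responses.

Test diet, interval and their interaction with mouse as a repeated factor, adding sex if you used both. A binomial mixed model on the underlying counts is suitable. Make sure that one or two mice are not responsible for the result.

Diet can alter appetite for the reward, so also compare trials completed, omissions, accuracy, and response and collection latencies. Then report the diet effect on premature responding with its confidence interval.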